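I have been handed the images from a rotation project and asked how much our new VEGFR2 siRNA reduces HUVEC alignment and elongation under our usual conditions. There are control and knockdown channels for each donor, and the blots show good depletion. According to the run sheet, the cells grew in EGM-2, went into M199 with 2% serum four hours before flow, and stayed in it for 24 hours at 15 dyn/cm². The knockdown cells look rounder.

Whether HUVECs need VEGFR2 to line up and lengthen depends on the basal medium present during shear. I would worry if these had been sheared in EBM-2 with 2% serum, where depleted cells behave like controls even though flow still phosphorylates the receptor. A perfectly good siRNA could look useless there.

These channels ran in M199, however, where the requirement shows even without growth supplements. Growing the cells in EGM-2 beforehand is fine, and the switch was made in good time. I have no reason to repeat the runs in another medium, so I will do the ordinary analysis.

I will fit ellipses to the VE-cadherin outlines, taking over 500 cells from at least five fields in each channel. For each channel, I will record the mean ratio of major to minor axis and the separate parallel and perpendicular fractions. Then I will compare knockdown with control within donors and report the differences with confidence intervals, stating the medium and shear alongside them.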